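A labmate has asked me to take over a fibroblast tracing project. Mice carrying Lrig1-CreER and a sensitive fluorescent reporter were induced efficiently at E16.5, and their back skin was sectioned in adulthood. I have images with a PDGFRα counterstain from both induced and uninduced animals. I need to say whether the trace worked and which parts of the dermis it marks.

These images arise because cells that recombine in the embryo pass the reporter to their descendants. Sparse recombination marks mainly arrector pili and dermal papilla. Efficient recombination, like ours, reaches beyond the upper dermis to abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells among adipocytes. Demanding a blank reticular layer would therefore make me reject good animals. I will judge leakiness from uninduced skin, then divide labelled PDGFRα+ cells by all PDGFRα+ cells per compartment and mouse, keeping sheaths separate. Evidence on the reticular fraction is slim, so I must measure ours.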